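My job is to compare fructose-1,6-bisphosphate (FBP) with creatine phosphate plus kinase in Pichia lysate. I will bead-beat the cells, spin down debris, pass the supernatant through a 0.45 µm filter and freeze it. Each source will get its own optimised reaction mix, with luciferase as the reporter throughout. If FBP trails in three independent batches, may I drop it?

Both contenders get the same work-up despite having different requirements, and that can make the fussier one look worse than it is. A peptide-repaired receptor similarly underperforms in cell fusion assays timed for the intact one, probably because it needs longer to engage. With FBP, the danger is gel filtration or dialysis, which probably takes away small molecules needed for glycolysis and can hide a roughly twofold lead.

Does anything here separate small molecules from proteins? My filter only catches particles, and metabolites pass straight through pores that wide. This lysate is never desalted, so there is no such step to undo. I'll proceed as written, and if FBP consistently trails, I'll choose creatine phosphate for this preparation.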